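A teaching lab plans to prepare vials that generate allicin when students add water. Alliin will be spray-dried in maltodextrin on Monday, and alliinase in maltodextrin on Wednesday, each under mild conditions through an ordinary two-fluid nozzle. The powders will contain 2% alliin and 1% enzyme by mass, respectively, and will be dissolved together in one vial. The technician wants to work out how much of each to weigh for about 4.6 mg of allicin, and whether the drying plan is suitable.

Start from where the measured allicin comes from.

1. Two molecules of alliin supply one of allicin. Their molar masses are about 177 and 162 g/mol, so a milligram of alliin can give at most 162 ÷ (2 × 177), or 0.46 mg.

2. The amount in the vial is therefore 0.46 times the alliin supplied, times the fraction still usable after drying, times the fraction that the enzyme converts. More enzyme can raise only the last factor.

3. Consider the usable fraction. It drops when both ingredients are dried together in maltodextrin through a three-fluid nozzle, at equal flows, with the enzyme in the inner channel. Such a powder gives over a fifth less allicin, and fresh enzyme cannot recover it. The remedy there is to feed alliin inside and enzyme outside.

4. Here, each ingredient goes through a two-fluid nozzle in its own run. There are no liquid channels to assign, and a blend made this way yields about as much allicin as the enzyme-outside powder. The ordinary calculation applies, with no allowance for that loss.

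5. Solve for the substrate. The target requires 4.6 ÷ 0.46 = 10 mg of alliin. At 2% by mass, that is 500 mg of Monday's powder.

6. Provide enough enzyme for full conversion. Mild drying in maltodextrin preserves nearly all alliinase activity, so about a tenth of the alliin mass will serve. That means 1 mg of enzyme, or 100 mg of Wednesday's powder.

7. Define the reading. Students should dissolve both powders together, wait an hour and measure the allicin. Dividing the amount by 4.6 mg gives the fraction of theoretical yield.

Go ahead with the two separate runs, store the powders sealed and dry, and weigh 500 mg and 100 mg for each vial.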